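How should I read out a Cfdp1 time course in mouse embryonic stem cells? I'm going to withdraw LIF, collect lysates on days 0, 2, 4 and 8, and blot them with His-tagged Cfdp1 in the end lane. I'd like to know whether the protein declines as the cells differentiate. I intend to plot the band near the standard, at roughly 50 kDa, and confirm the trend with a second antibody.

Bands on these blots arise wherever an antibody binds something in the lysate, and unrelated proteins of similar size can land beside your standard. Two antibodies can therefore give matching curves without either tracking Cfdp1.

Your 50 kDa signal is probably such an off-target. The band that weakens in mouse knockdown cells, with antibodies against opposite ends of Cfdp1, sits around 45 kDa. This hasn't been quantified or shown beyond one knockdown line, so test it in your own cells.

Before the time course, deplete Cfdp1 and check the transcript by RT-qPCR. Don't skip that check for a line labeled as a knockout, since it may still make full-length RNA. Blot equal amounts of control and depleted lysate with antibodies against unrelated regions, and add untagged Cfdp1 as a position guide. Use a total protein stain for loading, as housekeeping genes can respond to knockdown. Look at every candidate, including dim ones.

If nothing fades, hold off on calling any band Cfdp1. Otherwise, plot the band that fades with every antibody.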